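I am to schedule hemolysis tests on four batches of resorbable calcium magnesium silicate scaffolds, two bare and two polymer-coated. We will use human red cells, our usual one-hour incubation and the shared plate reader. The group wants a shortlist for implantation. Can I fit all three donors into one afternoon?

That timetable assumes the action is over when I read, but these samples will still be dissolving. A process with a slow start is indistinguishable from no process until it gets going. Weakened bacteria-bursting enzymes are like that: they can seem dead for an hour and then clear a suspension rapidly.

My slow starter would be scaffold damage to the cells. I would underestimate it, and might shortlist a harmful batch.

Reactive ceramics that tie near zero at one hour can cause heavy and very unequal lysis by 24 hours. I'll therefore book two consecutive afternoons and set up separate triplicates for each time at 37 °C. Both sets get their own saline controls, water controls and scaffold blanks, since cells age overnight. I'll report both and shortlist from the second.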